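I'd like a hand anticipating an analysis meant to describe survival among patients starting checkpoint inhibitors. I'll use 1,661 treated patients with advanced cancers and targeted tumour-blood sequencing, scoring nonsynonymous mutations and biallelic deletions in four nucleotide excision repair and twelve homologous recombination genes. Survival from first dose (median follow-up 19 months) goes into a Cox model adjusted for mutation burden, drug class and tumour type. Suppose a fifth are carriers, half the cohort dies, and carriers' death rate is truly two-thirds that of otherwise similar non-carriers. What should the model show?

The main thing separating your carriers from non-carriers, besides repair status, is that heavily mutated tumours are more likely to have a hit in any sixteen genes. They also cluster in particular cancer types. That could distort a crude comparison, but you adjust for both, along with drug class. Some confounding could remain if skewed mutation burden is modelled poorly, so use a log or spline term. The remainder is likely to be small beside a true log hazard ratio of about −0.41.

Passenger mutations could dilute the effect of actual repair deficiency. However, your assumed two-thirds rate applies to carriers as scored, and your aim is descriptive, so there is no further dilution to allow for.

For precision, you have about 332 carriers and 830 deaths. Since carriers die more slowly, roughly 125 deaths should fall among them and 705 among non-carriers. The standard error of the log hazard ratio is approximately the square root of 1/125 plus 1/705, or 0.10, perhaps 0.11 after allowing for correlation with burden. The expected effect is thus nearly four standard errors from zero.

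Your model should show an adjusted hazard ratio near 0.67, with a 95% confidence interval of roughly 0.54 to 0.82 and a p-value typically below 0.001. Power is roughly 95% or better at the usual 5% threshold. You could report that carriers survive longer than otherwise similar treated patients, with about a one-third lower death rate.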